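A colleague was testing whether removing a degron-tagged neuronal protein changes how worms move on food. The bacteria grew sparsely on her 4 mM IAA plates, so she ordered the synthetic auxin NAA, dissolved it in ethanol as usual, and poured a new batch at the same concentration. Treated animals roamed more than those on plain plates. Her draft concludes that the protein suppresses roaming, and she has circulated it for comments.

The conclusion is premature, because changing to NAA may have left the food shortage in place, and food strongly influences roaming. At this dose, both IAA and NAA from ethanol stocks tend to yield poorer lawns than the potassium salt, K-NAA, from water. Sharing an active ion does not make two preparations interchangeable.

The evidence is slim and does not separate solvent from acid form. She can check by seeding one culture onto plain, ethanol-only, IAA, NAA, K-NAA and K-NAA-plus-ethanol plates. Wherever ethanol is added for comparison, its volume and strength should equal those of the free acid stock.

She should then try 1 mM K-NAA, using 4 mL of a 250 mM water stock per liter of cooled agar, and measure depletion at 0, 30, 60 and 120 minutes. Only inadequate depletion justifies more.

Finally, she should track roaming on both K-NAA and IAA, each with its solvent control and untagged animals, using equal amounts of concentrated food if lawns differ. The two auxins can produce different phenotypes, and she cannot know beforehand which suits her target.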